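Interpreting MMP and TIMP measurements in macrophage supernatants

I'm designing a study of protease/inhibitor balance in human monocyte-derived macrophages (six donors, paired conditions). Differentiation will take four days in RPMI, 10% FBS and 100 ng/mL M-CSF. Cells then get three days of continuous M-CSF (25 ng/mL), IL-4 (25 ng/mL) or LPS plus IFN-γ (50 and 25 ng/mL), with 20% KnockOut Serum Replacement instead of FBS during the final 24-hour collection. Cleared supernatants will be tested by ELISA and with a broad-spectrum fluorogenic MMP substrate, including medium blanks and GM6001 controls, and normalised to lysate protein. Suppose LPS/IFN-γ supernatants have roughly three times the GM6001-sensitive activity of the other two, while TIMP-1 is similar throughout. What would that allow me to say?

You could say that LPS/IFN-γ macrophages release roughly threefold more net metalloproteinase activity per unit of cell protein, without a matching rise in TIMP-1. Provided this is consistent across donors, their secreted balance has shifted towards proteolysis.

The switch to serum replacement is unlikely to change that reading. All groups share it, polarisation is already 48 hours along, and the stimuli remain present throughout collection. Medium blanks cover background signal, while GM6001 sensitivity attributes the cleavage to metalloproteinases. Similar TIMP-1 levels argue against loss of that inhibitor as the cause. The substrate reports pooled active, uninhibited enzyme, so use your MMP ELISAs to identify likely contributors.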